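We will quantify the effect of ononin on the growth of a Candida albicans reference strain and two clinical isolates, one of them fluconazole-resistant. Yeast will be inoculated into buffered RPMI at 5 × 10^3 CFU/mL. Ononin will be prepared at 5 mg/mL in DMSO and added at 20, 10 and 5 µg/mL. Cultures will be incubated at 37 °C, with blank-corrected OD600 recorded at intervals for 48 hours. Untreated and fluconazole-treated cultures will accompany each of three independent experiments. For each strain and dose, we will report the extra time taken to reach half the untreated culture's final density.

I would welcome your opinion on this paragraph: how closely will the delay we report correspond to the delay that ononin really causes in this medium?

My first thought is the solvent, because the comparison is with untreated cultures and any DMSO effect would be credited to ononin. The dilutions are 1:250, 1:500 and 1:1000, giving 0.4%, 0.2% and 0.1% DMSO. These are below the 1% routinely accepted in antifungal susceptibility testing. Even a growth-rate reduction of a percent or two would add only around ten to twenty minutes over a roughly 15-hour rise. That matters for a marginal effect, but it could not explain a delay of hours.

Next I wonder how well OD600 tracks growth, since RPMI at 37 °C induces hyphae, which clump and scatter light differently from yeast. Here the endpoint helps: treated and untreated cultures of the same strain are timed to the same OD, so the reading need not be proportional to biomass, provided their morphology is similar. If ononin strongly suppressed filamentation, a twofold change in OD per unit biomass could shift the crossing by roughly a doubling time or more. Nothing given suggests so large a change at these doses, and a look under the microscope near the threshold would reveal it.

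I also consider whether the compound itself could contribute to the reading. Ononin does not absorb at 600 nm, and even some precipitation from 20 µg/mL should add little beside a half-grown culture.

So I expect the reported delay to correspond closely to the real one, within the resolution of your reading intervals, with at most a small solvent contribution. Matching DMSO at 0.4% throughout would remove even that. I would interpolate the crossing times, report cultures that never cross as lower bounds, and describe the result as an overall growth delay, since it combines any longer lag with any slower growth.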